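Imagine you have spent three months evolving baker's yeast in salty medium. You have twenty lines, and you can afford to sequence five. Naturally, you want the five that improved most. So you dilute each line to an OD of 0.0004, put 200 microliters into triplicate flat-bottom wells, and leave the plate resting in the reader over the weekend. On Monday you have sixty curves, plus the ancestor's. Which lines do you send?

I would send none yet. Think about what those cells did on Friday. They sank, landed far apart, and each began a little colony. Your reader shines light through just part of the floor. In one well it hits many colonies, and in the next it hits mostly gaps. Some of your winners may simply have landed well.

You might object that each well got around a thousand cells, and one over the square root of a thousand is 3%. That tells you how evenly you delivered them, but the reading also depends on where they grew.

You need a lawn, which looks the same wherever the beam falls. Repeat the plate with log-phase cells at about 0.01, going by the cuvette spectrophotometer. Keep the 200 microliters, because smaller volumes encourage mounds. Leave the shaker off, since simple agitation can clump cells.

I can't tell you how large the error is on your instrument, so try a few densities, four wells each, and look underneath the next day. Take the thinnest with even coverage and curves that overlap. Then rank your lines.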